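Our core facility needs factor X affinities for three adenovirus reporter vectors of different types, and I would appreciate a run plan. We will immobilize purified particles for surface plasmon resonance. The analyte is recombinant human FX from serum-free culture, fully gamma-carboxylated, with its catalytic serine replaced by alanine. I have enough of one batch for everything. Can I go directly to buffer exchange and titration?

Yes, exchange the buffer and run an ordinary titration with that batch. Extra treatment matters for plasma-derived FX, where traces of active factor Xa can distort results on some adenovirus types while sparing others. Such stocks get 125 µM GGACK for 30 minutes on ice, followed by dialysis. Your protein lacks the catalytic serine, so even molecules cleaved to the Xa form are inactive, and serum-free culture supplies no plasma enzyme. The inhibitor would have no job to do.

1. Dialyze the protein and each vector separately at 4°C against 10 mM HEPES, 150 mM NaCl, 1 mM CaCl₂ and 0.5 mM MgCl₂, pH 7.4. Take care over the calcium, because the Gla domain needs it to bind hexon.
2. Read the FX absorbance at 280 nm. A 17 µM solution gives about 1.16 in a 1 cm cell.
3. Supplement fresh buffer with 0.1% bovine serum albumin and 0.05% polysorbate 20 for running and dilutions.
4. Couple roughly 300–5,000 response units of each vector, staying low to limit mass transport effects. Keep one cell as a reference.
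5. Locate each KD with a pilot, remembering that it may be below 1 nM. Choose at least four concentrations around it and repeat one.
6. Inject at 50 µL/min, allowing one long dissociation for any tight binder.
7. Between cycles, apply running buffer containing 3 mM EDTA in place of calcium and magnesium for two minutes. Follow with one minute of normal running buffer.
8. Subtract the reference and blank signals, fit all concentrations together to a 1:1 model, and calculate KD = koff/kon.

If a fit is poor, withhold its constants and look into aggregation or transport limitation. Otherwise, compare the affinities as measured, stating which FX variant you used.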